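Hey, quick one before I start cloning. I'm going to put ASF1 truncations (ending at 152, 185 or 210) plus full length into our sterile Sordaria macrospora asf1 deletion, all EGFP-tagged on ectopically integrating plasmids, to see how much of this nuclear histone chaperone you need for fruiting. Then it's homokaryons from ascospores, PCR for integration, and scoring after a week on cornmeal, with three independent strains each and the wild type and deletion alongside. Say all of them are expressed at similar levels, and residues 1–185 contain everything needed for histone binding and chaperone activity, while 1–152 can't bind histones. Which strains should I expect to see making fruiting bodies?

I'll follow each construct from plasmid to fruiting body. It first lands somewhere in the genome, where it could be silenced or disrupt another gene, but similar expression and three independent strains largely take care of that.

Next it has to get into an ascospore, and here something could be left behind. A transformant that stays sterile makes no spores of its own, so I wouldn't expect to recover 1–152 homokaryons by selfing. I'd cross sterile transformants to a fertile partner, such as a spore colour mutant, and genotype progeny for both the construct and the asf1 deletion. Otherwise, an inherited wild-type allele could look like rescue. That affects how I obtain the strains, but not their expected phenotype.

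Then the protein has to reach the nucleus. Could trimming the tail or adding EGFP strand it in the cytoplasm? I estimate the truncated fusions at roughly 44 to 51 kDa, small enough for some passive entry, and ASF1 that binds H3–H4 can also travel with the histone import machinery. To lose rescue, 1–185 would have to be largely excluded, which seems unlikely. The full-length fusion tests the tag, and a look at EGFP fluorescence will check localisation. As for 1–152, it would lack histone binding wherever it ended up.

Once inside, 1–185 has everything needed for chaperone activity by your assumption, and 1–210 contains all of that. The tail could have a separate developmental role, but nothing here points to one.

So I'd expect fruiting bodies in the wild type and in the full-length, 1–210 and 1–185 strains. The deletion and 1–152 should remain sterile, with at most immature precursors. I'd score mature perithecia containing ascospores, and plan on crosses to get the 1–152 homokaryons.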